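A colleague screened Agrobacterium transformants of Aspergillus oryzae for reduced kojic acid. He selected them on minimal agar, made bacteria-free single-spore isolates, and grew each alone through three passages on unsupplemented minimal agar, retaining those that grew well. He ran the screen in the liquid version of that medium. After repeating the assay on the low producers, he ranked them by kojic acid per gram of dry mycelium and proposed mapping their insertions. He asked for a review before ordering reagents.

The proposal is sound, and he can place the order.

A list like this can mislead when colonies move directly from selection plates to rich storage medium. Mutants unable to make a nutrient sometimes survive selection, perhaps fed by surrounding hyphae and bacteria. They then accumulate among the low producers because they hardly grow in the assay.

His strains, however, were purified and grew well by themselves through three passages without supplements. They had no neighbours to feed them, and nutrients carried from the original plate would have been exhausted. The screen used the same recipe, so it introduced no new nutritional demand. A panel of nutrient rescue tests would add little here.

He should recover the DNA flanking each insertion, starting with the strongest reproducible hits, and check whether each strain carries one insertion or several. The dry weights should stay beside the yields in his report. Because transformation can cause changes away from the mapped site, he should confirm each gene by restoring an intact copy or deleting it afresh in the parent.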